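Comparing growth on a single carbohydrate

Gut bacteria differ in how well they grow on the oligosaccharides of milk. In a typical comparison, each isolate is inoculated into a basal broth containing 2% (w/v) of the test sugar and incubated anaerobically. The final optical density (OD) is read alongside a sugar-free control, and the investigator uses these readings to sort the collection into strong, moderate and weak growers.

Such grading assumes that yield levels off once sugar is plentiful. However, biomass can peak and then decline as oligosaccharide concentration rises, so a culture on 2% may reach little more than half its best density. Too little sugar also lowers yield.

Before grading, grow a known utilizer and several isolates on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% substrate. Keep inoculum and medium strength constant, and include lactose and sugar-free controls. Follow biological triplicates for about 72 hours, because a second growth phase can follow the first plateau.

Plot blank-corrected final OD against concentration. Screen near the peak and at one other concentration, since optima may differ between strains. Titrate every apparently weak or moderate isolate, confirm its peak independently, and calculate:

Shortfall = 1 − (OD at screening concentration / peak OD)

Report each OD with its concentration, the peak and any change of grade.

Evidence for the decline is limited to one bifidobacterial strain on 2′-fucosyllactose under one set of conditions, and the cause is unknown. Measure the gap in your own system instead of applying a correction factor.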